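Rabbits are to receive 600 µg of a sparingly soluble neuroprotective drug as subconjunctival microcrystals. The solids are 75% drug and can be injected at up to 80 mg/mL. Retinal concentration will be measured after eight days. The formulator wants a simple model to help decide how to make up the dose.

The usual argument makes uptake proportional to scleral area and favours a large bleb, but it omits competing losses. Dissolved drug enters the eye with rate constant a or leaves through conjunctival blood and lymph with rate constant b, so the fraction entering is a/(a + b). Spreading may raise both, gaining nothing while exhausting the depot sooner. A compact deposit can thus leave severalfold higher retinal levels days later. Start at dose/(loading × maximum solids) = 600/(0.75 × 80) = 10 µL. This mechanism is untested and the evidence limited, so compare against the same dose diluted with saline.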